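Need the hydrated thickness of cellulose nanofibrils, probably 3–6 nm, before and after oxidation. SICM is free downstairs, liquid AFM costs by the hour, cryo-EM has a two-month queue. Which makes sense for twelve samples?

Use liquid AFM. Fibrils this thin are much narrower than a typical SICM pipette, and oxidation changes their surface charge, which can masquerade as a height change in SICM. Charge shifts where the pipette stops, potentially by as much as your fibrils are thick, and averaging scans at opposite biases does not cancel it.

1. Deposit roughly 0.001% suspensions on aminosilane or polylysine mica for a few minutes, then rinse without drying.
2. Image everything in the same buffer, using a sharp, soft probe at about 100 pN peak force.
3. Measure heights of 50 to 100 isolated fibrils per sample, since the tip inflates widths.

Budget two or three days, starting with one untreated and oxidised pair. To save paid hours, prepare the substrates beforehand and check coverage on dried duplicates if air AFM is cheaper. Cryo-EM is only worth the wait if you also need true widths or unadsorbed structure.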